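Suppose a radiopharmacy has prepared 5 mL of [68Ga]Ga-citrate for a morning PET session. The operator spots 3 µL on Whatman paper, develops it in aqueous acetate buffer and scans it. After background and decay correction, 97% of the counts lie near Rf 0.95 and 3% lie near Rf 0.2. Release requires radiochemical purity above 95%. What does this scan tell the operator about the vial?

Let P, F and C be the percentages of product, free gallium and colloid, so that P + F + C = 100. Product travels near the front and colloid stays at the origin. If a fraction m of the free gallium also reaches the front, then:

Apparent purity = P + mF.

Reading the front peak as product assumes that m is zero. Yet paper in aqueous acetate can split free gallium between Rf 0.2 and 0.95, the faster part probably being an acetate complex. Ignoring colloid, this scan says only that (1 − m)F = 3. With m = 0, purity is 97%. With m = 0.5, it is 94% and the batch fails. Since m is not established, the scan cannot decide.

We therefore need a support that makes m zero. On iTLC-SG, free gallium sits near Rf 0.1 and product near 0.9, which leads to this procedure.

1. Dissolve 1.36 g sodium acetate trihydrate with 0.58 mL glacial acetic acid in 100 mL water.
2. Test m using generator eluate, for which P is zero, alongside a separate product strip. On iTLC-SG, eluate must leave one near-origin peak and no activity at the product position. Laboratories disagree about the splitting, so check your paper this way too.
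3. Run a few microlitres of batch over roughly 8–10 cm, matching the controls.
4. Separate the regions at the baseline near Rf 0.5. With corrected counts, P = 100 × product counts / total counts, and the remainder is F + C.
5. Develop another iTLC-SG strip in acid-citrate-dextrose solution A, which moves both product and free gallium forward. Here C = 100 × origin counts / total counts. P already excludes C, so nothing more is subtracted.

Should the eluate control fail, try methanol/acetic acid (9:1) on iTLC-SG and test m again. Spiked product is a poor substitute for that control, because excess citrate can turn added F into P.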